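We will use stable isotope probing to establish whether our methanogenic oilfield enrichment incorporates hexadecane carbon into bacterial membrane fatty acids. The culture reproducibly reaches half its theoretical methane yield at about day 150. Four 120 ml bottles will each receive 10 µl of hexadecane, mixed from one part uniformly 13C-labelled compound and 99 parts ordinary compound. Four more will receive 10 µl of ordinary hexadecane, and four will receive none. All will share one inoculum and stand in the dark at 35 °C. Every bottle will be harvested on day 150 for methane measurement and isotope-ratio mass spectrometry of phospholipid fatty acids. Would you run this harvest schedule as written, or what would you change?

It helps to begin with how much material each bottle holds. Ten microlitres of hexadecane is about 7.7 mg, or 34 µmol. Each molecule can yield a little over twelve of methane, so full conversion gives roughly 420 µmol. On day 150 we expect half of that, about 5 ml of gas, which is easy to measure against the bottles without hexadecane. Half the substrate should remain, so we would be sampling cells that are still feeding, before starvation sets in.

Next, is one part in a hundred enough label? Ordinary carbon is about 1.1 percent carbon-13, and the mixture raises this to about 2.1 percent. That is a shift of roughly 900 per mil, on an instrument that resolves fatty acids to about one per mil. Even if only a twentieth of a fatty acid's carbon came from hexadecane, it would move by about 45 per mil. The bottles with ordinary hexadecane supply the proper baseline.

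These communities grow poorly, so we should also check the amount of lipid. By harvest they will have consumed about 3 mg of carbon. If a few percent becomes cells, and a few percent of that becomes fatty acids, we have micrograms, while a good peak needs only tens of nanograms. Leftover hexadecane is far more plentiful, but the usual silica fractionation separates it from phospholipids.

Finally, over five months some label will pass through acetate and carbon dioxide into bacteria that never attacked the alkane. Earlier harvests could help if we wanted to name the first consumers. However, carbon arriving by that route is still hexadecane carbon in bacterial membranes, which is what you are asking about. Because the timing is reproducible, there is also little danger of harvesting during the lag.

Run the schedule as written, harvesting all twelve bottles on day 150. I am confident that any substantial incorporation will show clearly against the bottles given ordinary hexadecane.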